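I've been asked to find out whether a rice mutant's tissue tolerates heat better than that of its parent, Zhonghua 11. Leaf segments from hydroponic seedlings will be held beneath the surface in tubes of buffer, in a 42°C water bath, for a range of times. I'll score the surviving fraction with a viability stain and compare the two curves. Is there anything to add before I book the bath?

Most people would simply run both lines together in one bath, and that is right here. I would want two humidities and leaf water measurements if whole seedlings were spending days with their shoots in hot air, because those shoots dehydrate even with wet roots, and saving water can resemble general heat tolerance. My segments stay fully submerged, so the air cannot dry them and its humidity is irrelevant. I'll confirm that the buffer reaches 42°C, intermix replicate tubes of both lines and compare the viability curves as planned.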